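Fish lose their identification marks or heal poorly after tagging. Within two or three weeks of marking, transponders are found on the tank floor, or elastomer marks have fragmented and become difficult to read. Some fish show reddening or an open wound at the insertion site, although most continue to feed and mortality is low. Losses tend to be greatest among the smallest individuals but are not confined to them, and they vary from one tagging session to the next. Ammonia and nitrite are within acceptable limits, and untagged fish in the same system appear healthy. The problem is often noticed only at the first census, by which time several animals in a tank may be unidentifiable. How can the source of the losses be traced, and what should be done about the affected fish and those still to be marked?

The likeliest cause is tagging technique, compounded by tags too large for the smallest fish. Tabulate losses by session, operator, needle and fish size. Clustering by operator suggests placement, losses late in a session suggest blunt needles, and a size threshold suggests oversized tags. Spreading redness or fungus suggests secondary infection.

Scan and inspect every fish now, separating unidentifiable ones and matching them to records only where certain. Keep wounded fish in clean, uncrowded water, seek veterinary advice for open or worsening wounds, and retag only after healing.

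For the remaining fish, use anaesthesia, disinfected tags and sharp, sterile needles. Push transponders well clear of the entry hole. About 65 to 70 mm is a common minimum length for 12 mm tags in salmonids, but this varies with species, so give smaller fish 8 mm tags or time to grow. Inject freshly mixed elastomer just under the skin, stopping before the needle exits, since a protruding tail draws the mark out. Avoid handling for two weeks.

Trial this on 20 to 30 double-marked fish for four weeks, checking tank floors daily for tags. If losses persist, change the insertion site or close the incision with a suture.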